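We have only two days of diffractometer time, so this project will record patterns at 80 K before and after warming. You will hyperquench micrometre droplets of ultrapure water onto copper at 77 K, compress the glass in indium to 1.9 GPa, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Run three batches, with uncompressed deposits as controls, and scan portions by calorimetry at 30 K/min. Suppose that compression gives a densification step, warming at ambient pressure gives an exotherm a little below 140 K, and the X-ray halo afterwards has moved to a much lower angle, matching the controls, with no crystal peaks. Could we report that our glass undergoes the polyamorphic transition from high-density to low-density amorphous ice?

The step where your glass has the best chance to become something else is the warming to 175 K, since the molecules can then rearrange and might nucleate a high-pressure ice. However, the crystallisation temperature of dense amorphous ice rises with pressure, reaching roughly 180 K or a little above at 1.9 GPa. The margin is modest, but any such ice would survive the quench and show sharp peaks in your first pattern, distinguishable from those of indium or copper.

The sample also keeps relaxing during decompression at 140 K, so it could expand to the low-density form too early. Stopping at 0.15 GPa keeps you above the pressure where that conversion becomes rapid, and quenching arrests it. Besides, a sample that had already converted would start with its halo at the low angle and could not give the large shift you describe.

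Then there is the exotherm, which alone could mean relaxation or crystallisation. Relaxation within the dense form would move the halo only modestly, whereas reaching the control position means going from a spacing of about 3.0 to about 3.7 ångströms. Crystallisation would produce Bragg peaks, and at 30 K/min it comes later, around 160 K or above. Neither fits your combined observations.

Could the structure change between warming and measurement at 80 K? The low-density form needs substantial pressure to become dense again, so cooling simply preserves it. Frost collected during handling could add scattering, but it could not remove the original dense halo. Patterns taken before and after therefore capture the two states, while calorimetry locates the change between them.

Yes, with those results in all three batches, you could confidently report that your densified hyperquenched glass undergoes the polyamorphic transition from high-density to low-density amorphous ice on warming at ambient pressure. Go ahead as planned.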